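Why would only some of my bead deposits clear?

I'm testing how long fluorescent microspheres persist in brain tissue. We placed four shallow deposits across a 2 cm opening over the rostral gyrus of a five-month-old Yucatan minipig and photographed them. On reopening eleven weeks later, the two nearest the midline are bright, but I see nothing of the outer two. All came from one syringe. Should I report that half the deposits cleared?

That figure could count hidden beads as cleared. In pigs this young, skull remodeling covers the lateral cortex within a few months while leaving medial cortex visible, which fits your pattern. Match the vessels to your original photograph, follow them to the lateral rim, extend the opening there, and check fluorescence. Until then, call those deposits unobserved. Next time, place them front to back in the medial half, avoiding the sagittal sinus and its veins. The size of the shift is unknown, so record rim distances at both surgeries.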